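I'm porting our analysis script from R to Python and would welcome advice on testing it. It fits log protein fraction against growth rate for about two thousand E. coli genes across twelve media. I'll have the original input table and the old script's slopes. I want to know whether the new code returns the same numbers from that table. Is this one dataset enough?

Expression-versus-growth slopes in E. coli often change from one dataset to another, sometimes reversing sign, so claims about a gene's general behavior need independent datasets. Your two scripts, though, will read identical input, and you are asking only whether their calculations match. Whatever causes datasets to disagree cannot affect that. Use the same filtering, pseudocount, logarithm base and missing-value rules in both. Compare the retained genes and their slopes, and trace any difference beyond rounding. Go ahead with your one table.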